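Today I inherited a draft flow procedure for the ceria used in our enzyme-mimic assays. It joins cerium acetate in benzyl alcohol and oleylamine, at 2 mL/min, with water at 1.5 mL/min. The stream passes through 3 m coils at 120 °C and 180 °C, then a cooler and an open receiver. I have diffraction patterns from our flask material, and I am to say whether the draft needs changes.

A quick review would call water at 180 °C a mistake and prescribe a regulator or a water-free feed. Dropping the water would leave me with a plugged line, and pressurizing could undo its benefit. The boiling is wanted. As far as anyone can infer, vapour hurries the organic droplets down the channel while ceria continues forming inside them.

So I will approve both flow rates and the unpressurized layout, specifying that the junction stays cool and the outlet is tied down, vented and shielded in the hood. I will also require a tracer measurement, since steam defeats any transit estimate based on liquid volumes.

For recovery, I will weigh washed samples from equal intervals and subtract the thermogravimetric loss, probably near a fifth. The benchmark is cerium molarity times precursor flow in litres per minute times 172 g/mol. Falling recovery would prompt me to look for fouling.

Finally, the assay team should expect crystals about twice their usual size. I will verify that from peak broadening and electron images before they switch stocks.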